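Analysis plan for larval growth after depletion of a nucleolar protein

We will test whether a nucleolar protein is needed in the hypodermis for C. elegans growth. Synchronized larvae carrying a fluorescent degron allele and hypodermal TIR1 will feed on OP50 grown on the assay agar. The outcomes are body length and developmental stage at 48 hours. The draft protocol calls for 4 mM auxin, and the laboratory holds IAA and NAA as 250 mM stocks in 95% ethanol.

The customary design compares IAA with a standard ethanol control and substitutes NAA if the bacteria grow badly. That substitution may leave treated larvae underfed, because at 4 mM both ethanol-dissolved acids tend to support poorer lawns than aqueous K-NAA, the potassium salt. We will therefore treat formulation and solvent as experimental factors.

**Plates.** K-NAA will be stored at 4°C as a 250 mM solution in water and added to roughly 50°C agar at 4 mL per liter (1 mM) or 16 mL per liter (4 mM). Its reference will be plain agar. Free-acid references will contain ethanol equal to stock percentage × final concentration / stock concentration, which is 0.38% at 1 mM and 1.52% at 4 mM.

**Food.** The size and cause of the lawn difference are not established. Before introducing larvae, we will compare equally seeded plain, solvent and auxin plates, including K-NAA supplemented with matching ethanol. Any disparity will prompt a lower dose, use of K-NAA or equal rations of concentrated bacteria.

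**Dose.** We will begin at 1 mM and escalate only for insufficient depletion. Hypodermal fluorescence at 0, 30, 60 and 120 minutes will be background-subtracted and divided by the untreated mean, with the autofluorescent gut excluded. Untreated animals with and without TIR1 will establish basal loss.

**Phenotype pilot.** Tagged and untagged larvae will be scored on K-NAA, IAA and each reference. Both auxins are required because similar degradation does not guarantee similar phenotypes, and neither is consistently superior.

**Interpretation.** For each auxin separately, we will calculate the treated-minus-reference difference in tagged animals and subtract the corresponding difference in untagged animals, using plates as replicates. A small or absent effect will be accepted only after both auxins have been tested with verified depletion. If they disagree, we will report both outcomes without assuming that food explains the discrepancy.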